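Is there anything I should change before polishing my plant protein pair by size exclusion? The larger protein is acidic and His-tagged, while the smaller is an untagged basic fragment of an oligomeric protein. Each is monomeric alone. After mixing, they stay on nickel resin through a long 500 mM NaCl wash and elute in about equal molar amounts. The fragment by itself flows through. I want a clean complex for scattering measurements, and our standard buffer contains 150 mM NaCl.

Best answer: Equilibrate the column in your standard 150 mM NaCl buffer and run the sample as planned.

An acidic protein paired with a basic piece of an oligomer can need special handling when weak attraction between charges is all that joins them. Salt screens that attraction, and dilution during the run finishes the job. Keeping such partners together can take as little as 5 mM NaCl.

Your nickel step shows that this is not your situation. The untagged fragment stayed with its partner through prolonged washing at 500 mM, and it does not bind that resin by itself. The complex therefore withstands both high salt and the continual removal of free protein. Nearly salt-free buffer would offer no benefit, and could cause aggregation or losses on the column.

Concentrate the eluate, spin it to remove particles, and inject a small volume. Check that both bands appear together on SDS-PAGE, and compare the elution position with those of the separate proteins. Pool the center of the peak, and save some running buffer for your scattering blank.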